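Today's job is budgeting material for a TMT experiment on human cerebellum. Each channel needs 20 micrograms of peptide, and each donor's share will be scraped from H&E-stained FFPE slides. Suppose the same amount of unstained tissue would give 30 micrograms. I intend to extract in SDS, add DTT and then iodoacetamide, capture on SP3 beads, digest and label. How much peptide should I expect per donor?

I could have as little as 6 micrograms. Reducing and alkylating an H&E brain lysate ahead of SP3 costs up to four fifths of the yield, and 30 × 0.2 falls far short of a channel. All of this happens before labeling, so using TMT changes nothing about it.

Could I just scale every channel down to match? I might still get a respectable protein list, since counts hold up at equal peptide load, but I would have wasted most of the tissue and the profiles would still bear the mark of the stain.

If I capture and wash the proteins first, I can expect something near the unstained 30 micrograms. I will resuspend the washed beads in a TMT-compatible digestion buffer and start with 10 mM DTT (45 minutes, 50 °C), then 20 mM iodoacetamide (45 minutes, 22 °C, dark), then trypsin. A peptide assay will set the volume to label.

I am rewriting the bench sheet with the bead washes ahead of the DTT and keeping the 20 microgram channels.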